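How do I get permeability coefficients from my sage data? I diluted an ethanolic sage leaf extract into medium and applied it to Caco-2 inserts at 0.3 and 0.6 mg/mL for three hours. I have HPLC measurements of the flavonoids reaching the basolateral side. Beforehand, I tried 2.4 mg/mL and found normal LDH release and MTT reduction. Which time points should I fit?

Best answer: Before fitting anything, check those monolayers, because damage can inflate permeability. Ethanolic extracts can look harmless at high, precipitating doses yet damage membranes at doses four to eight times lower, despite normal MTT. Measure three-hour LDH across twofold dilutions from 2.4 to about 0.04 mg/mL, keeping ethanol constant. Calculate 100 × (treated − vehicle) / (full lysis − vehicle), and accept only doses below the first exceeding 10%. Evidence for this reversal comes from one plant, so check yours. Also centrifuge cell-free mixtures: a percentage absorbance loss at 370 nm that grows with dose indicates precipitation.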